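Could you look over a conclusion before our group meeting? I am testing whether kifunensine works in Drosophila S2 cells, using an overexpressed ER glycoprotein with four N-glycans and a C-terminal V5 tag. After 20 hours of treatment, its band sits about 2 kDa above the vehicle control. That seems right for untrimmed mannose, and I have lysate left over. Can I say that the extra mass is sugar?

Not yet. An uncleaved signal sequence adds roughly 2–4 kDa, which fits equally well. Denature both lysates, incubate each with and without PNGase F, confirm complete digestion, and run all four samples together with the digests adjacent. If the gap closes, attribute it to N-glycans. If it remains, mannose cannot be the whole explanation.

Overexpressed EDEM1 can stay shifted without its glycans after long kifunensine treatment, possibly through delayed signal cleavage. That cause is unproven and the evidence covers one protein, so mannose remains likeliest if yours is cleaved efficiently.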